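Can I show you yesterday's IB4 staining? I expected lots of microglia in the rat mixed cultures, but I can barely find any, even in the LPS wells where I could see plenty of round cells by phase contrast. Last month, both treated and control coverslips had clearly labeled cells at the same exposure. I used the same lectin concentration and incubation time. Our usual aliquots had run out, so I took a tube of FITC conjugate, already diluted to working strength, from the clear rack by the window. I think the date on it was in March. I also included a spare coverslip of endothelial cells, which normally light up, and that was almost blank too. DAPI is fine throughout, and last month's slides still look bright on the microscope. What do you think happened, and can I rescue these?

The FITC lectin has almost certainly gone off. Daylight bleaches FITC, and lectin stored at working dilution loses activity. Your blank endothelial control points to the reagent, while last month's bright slides clear the microscope.

The coverslips should be rescuable if they were fixed and haven't dried out.

1. Get fresh or properly stored concentrated IB4, ideally an Alexa Fluor conjugate, and discard the window tube.
2. If the coverslips are mounted, peel off any sealant and soak them in PBS until they slide free without prying. Wash three times.
3. Dilute the lectin that day to your usual concentration, typically 5 to 10 µg/mL, in Tris-buffered saline with 1 mM calcium chloride, since binding needs calcium.
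4. Restain the endothelial coverslip and one culture first, for one to two hours at room temperature in the dark. Wash, and image at last month's exposure. If they light up, do the rest.

If they stay dim, old lectin may be occupying the binding sites, so permeabilize and use anti-Iba1 instead. If only the LPS coverslips stay sparse, check by phase whether the round cells are still there, as they wash off easily.

Restained coverslips are fine for counts, but I wouldn't compare their intensity with last month's. If you need total microglia, check an untreated coverslip against Iba1, since even fresh IB4 can miss ramified cells in mixed rat cultures. Freeze the new stock in small, dark aliquots.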